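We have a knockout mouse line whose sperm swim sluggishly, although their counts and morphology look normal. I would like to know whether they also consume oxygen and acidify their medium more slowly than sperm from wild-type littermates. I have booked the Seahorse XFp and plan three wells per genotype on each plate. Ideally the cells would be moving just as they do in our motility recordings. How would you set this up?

Leave the sperm unattached and load about 8 × 10⁶ per 200 µl well. Tethering would alter their movement, while the million or so used for tethered assays gives little signal in suspension. The sensor's temporary chamber holds only 2 µl, or one cell in a hundred.

Pellet them in an uncoated plate (1,300 × g, one minute per orientation), then resuspend in 37°C modified Tyrode's medium, pH 7.4, substituting NaCl for bicarbonate and HEPES. Allow 12 minutes for equilibration. Run six cycles with mix, wait and measure times of two, one and three minutes, and average the last four.

Expect oxygen to dip with each reading and recover before the next, even at this concentration. Verify that for both genotypes, since the load is not a proven optimum. Incomplete recovery calls for longer mixing or fewer sperm.

Finally, count a well-mixed 10 µl sample from every well and divide its rates by the number of sperm in 2 µl. Inspect the knockout for settling, because extra cells near the bottom could mask a metabolic deficit.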